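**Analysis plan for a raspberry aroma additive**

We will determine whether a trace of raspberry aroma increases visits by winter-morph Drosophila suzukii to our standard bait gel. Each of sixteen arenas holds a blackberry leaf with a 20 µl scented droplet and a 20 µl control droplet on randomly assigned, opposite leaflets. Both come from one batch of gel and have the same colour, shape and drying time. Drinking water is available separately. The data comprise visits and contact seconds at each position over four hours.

The primary analysis will compare scented and unscented gel directly within each arena, using a paired test on visits with the sixteen arenas as replicates.

The existing control is sufficient. A plain agar blank is needed when a lasting bait would otherwise be judged against water, because flies may favour a moist, visible body whatever its ingredients. In this design both droplets are the same gel and persist equally, so that response contributes to both sides. No agar or water pairings will be added.

Contact time will be modelled separately as a measure of arrestment, with arena included to preserve the pairing. For each outcome, we will report the scented-to-unscented ratio and its 95% confidence interval. Positions will be scored for all four hours, including any contact with dried residue.

A visit ratio whose interval lies above one will be taken as evidence that the aroma improves this gel at close range. An interval spanning one will not be treated as equivalence. No claim will be made about summer morphs or field efficacy.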